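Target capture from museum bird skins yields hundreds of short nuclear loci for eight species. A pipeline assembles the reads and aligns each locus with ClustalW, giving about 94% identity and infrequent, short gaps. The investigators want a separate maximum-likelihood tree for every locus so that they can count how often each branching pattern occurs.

Independent insertions create unrelated bases that belong in separate columns. ClustalW penalizes gaps, so it sometimes merges those columns, even at this identity. A column-wise indel likelihood allows at most one insertion per column and must therefore infer a false history. Treating gaps as missing forgoes indel information but avoids scoring false gap patterns. Because the errors can cancel the entire gain, count topologies with gaps as missing, expecting a slight edge. Relative branch lengths can still favor modeling indels. Evidence is limited, so compare both on simulated loci, ungapped and realigned by your pipeline.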